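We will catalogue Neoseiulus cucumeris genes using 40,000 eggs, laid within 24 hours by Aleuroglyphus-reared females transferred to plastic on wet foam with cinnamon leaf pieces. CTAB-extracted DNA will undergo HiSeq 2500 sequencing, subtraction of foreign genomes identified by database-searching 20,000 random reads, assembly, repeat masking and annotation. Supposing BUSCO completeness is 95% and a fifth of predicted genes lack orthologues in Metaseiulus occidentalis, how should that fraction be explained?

Let's start with what goes into the tube, because foreign genes would also lack Metaseiulus orthologues, and 95% BUSCO completeness says nothing about extra sequence. Could prey, leaves or microbes supply that fifth? With roughly 15,000 to 20,000 predictions, we would need 3,000 to 4,000 foreign genes, meaning a whole bacterial genome or a sizeable piece of a eukaryotic one.

We are collecting eggs laid after the females were moved off their rearing culture. Eggs do not feed, and 40,000 embryos should greatly outweigh the DNA in adhering prey or leaf debris. Those traces would mostly assemble poorly, even if the database missed them. Bacteria are likelier to assemble, but one contributing just 0.1% of reads would appear about 20 times in our sample, and common symbionts are recognizable. Some foreign scaffolds may survive, but thousands of genes are unlikely.

Next we ask whether lacking an orthologue means being new. Rapidly evolving genes escape matching, duplicates can go unassigned, and Metaseiulus may have lost genes or left them unannotated. Fragmentary or spurious models add to the count. These effects can readily involve thousands of genes while conserved BUSCO genes look fine.

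So we should explain the fifth as predominantly the mite's own sequence, reflecting divergence, lineage-specific gains and expansions, and losses in Metaseiulus, with a share due to annotation differences. Contamination is probably minor. We would call these genes without a detected M. occidentalis orthologue, since one comparison cannot show that they are unique to N. cucumeris.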